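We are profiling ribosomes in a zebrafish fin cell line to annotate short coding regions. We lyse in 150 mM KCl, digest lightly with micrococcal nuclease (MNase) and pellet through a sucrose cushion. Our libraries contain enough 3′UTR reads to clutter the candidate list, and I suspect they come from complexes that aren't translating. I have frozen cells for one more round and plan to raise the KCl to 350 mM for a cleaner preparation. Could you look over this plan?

The usual approach is to raise the salt to strip off non-translating material, but here it will probably give you more 3′UTR reads. These fragments tolerate salt and are lost to digestion more readily than coding footprints. Mild MNase digestion at 350 mM can leave a fifth or so of mRNA footprints in 3′UTRs, possibly because salt slows the enzyme.

1. Move toward 100 mM KCl and heavier digestion. For annotation, also consider RNase I, which should give roughly tenfold fewer 3′UTR reads than mild high-salt MNase. Avoid high-salt MNase when you need reading frames.
2. Before committing your cells, split a small lysate between 100 and 350 mM and titrate MNase in each. Equal units need not digest equally. If the salt difference vanishes at matched digestion, enzyme activity is the likely cause.
3. Judge digestion by sucrose gradients, footprint lengths and the 18S rRNA read share. RNase I is no neutral reference, since it favors short transcripts relative to MNase and can damage small subunits in high salt.
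4. Divide 3′UTR reads by all mRNA reads. For genes with at least 100 reads, compare that share with 3′UTR length divided by transcript length before singling any out.
5. Inspect what remains. Short fragments that taper gradually past downstream stop codons argue against readthrough.
6. If their origin matters, purify tagged ribosomes, search peaks for binding-protein motifs and add foreign RNA before digestion to detect binding after lysis. Ribosome association alone does not establish translation.

The evidence comes mainly from one laboratory's human and fly work, and other labs' results are mixed. Let your pilot establish whether it holds in zebrafish, then use the condition that lowers the 3′UTR share while keeping ribosomes intact.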